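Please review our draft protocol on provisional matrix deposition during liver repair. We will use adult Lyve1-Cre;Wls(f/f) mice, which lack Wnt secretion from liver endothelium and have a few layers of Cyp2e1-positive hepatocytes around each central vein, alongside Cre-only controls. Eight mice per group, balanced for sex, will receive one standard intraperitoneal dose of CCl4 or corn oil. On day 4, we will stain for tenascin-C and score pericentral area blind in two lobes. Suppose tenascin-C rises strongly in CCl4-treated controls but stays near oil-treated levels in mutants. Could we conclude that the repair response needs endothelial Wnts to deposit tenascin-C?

To read missing tenascin-C as failed repair, we need the stain to be reliable, day 4 to capture the response, and both genotypes to have comparable damage to repair. Strong induction in controls supports the stain and the timing, although a delay in mutants remains possible. Blind scoring, two lobes and balanced sexes make a sampling artefact unlikely. Nothing in the protocol, however, measures the damage.

CCl4 becomes toxic when it is converted to the trichloromethyl radical, mainly by Cyp2e1. Pericentral Cyp2e1 expression depends on β-catenin signalling driven by endothelial Wnts, the very signal we have removed. Our mutants could therefore activate less CCl4, lose fewer hepatocytes and give their stellate cells little reason to make tenascin-C. We would see exactly the proposed result with a fully competent deposition response.

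Do the remaining Cyp2e1-positive cells dispose of this? They suggest that some bioactivation is possible. But normal expression covers roughly a third to a half of the lobule, so a few layers probably represents a contracted zone, and positive staining does not establish normal enzyme activity per cell. A smaller lesion could provoke little tenascin-C or be largely resolved by day 4. For the same reason, day 4 histology cannot reliably tell us how large the initial injury was. Oil and Cre-only controls do not separate these explanations either.

We could not draw that conclusion as drafted, because there is a substantial risk that the mutants are simply less injured. We should add a cohort at 24 to 48 hours to measure necrotic area and serum ALT and, if injury differs, adjust CCl4 doses to compare tenascin-C at matched necrosis. A deficit that persists at comparable injury would support a role for endothelial Wnts in its deposition.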